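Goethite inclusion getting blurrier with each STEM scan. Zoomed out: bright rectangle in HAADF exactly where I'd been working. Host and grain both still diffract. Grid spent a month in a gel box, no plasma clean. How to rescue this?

That is almost certainly carbon contamination, and the grain is probably fine. The beam fixes mobile hydrocarbons onto the scanned area, and the added thickness looks bright in HAADF and blurs the image. Material loss would look dark, and the surviving diffraction is reassuring.

Stop scanning the inclusion and plasma clean the grid in its holder, choosing the treatment to suit the support:

- For a FIB lamella or ion-milled foil without a carbon film, start with 1 to 2 minutes of low-power argon/oxygen plasma. The existing rectangle is tougher than the mobile hydrocarbons and may need several rounds. Watch any carbon cap or conductive coat, which will also erode.
- For a carbon support film, use 10 to 15 second bursts and inspect between them.
- If native organic matter is important, skip the plasma and pump overnight in clean vacuum. This slows new growth but leaves the rectangle. Keep any warming below about 80 °C, since stronger heating can convert goethite to hematite.

Back in the microscope, fill the cold trap and let the vacuum recover. Scan a spare patch of host for a minute at your working magnification, then zoom out. If there is no new rectangle, carry on. If there is, clean again or beam shower with a broad, weak beam for 10 to 20 minutes to pin down the remaining hydrocarbons. Shower only after cleaning, since it fixes them in place.

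A deposit that resists plasma may contain silicone from the gel, which oxygen turns into silica. A brief argon polish at about 500 V, or a 2 kV FIB polish, can remove it. Otherwise, move to another inclusion.

Goethite can also dehydrate under the beam, so focus on the host and sum fast, low-current frames. Check that the 4.18 Å reflection survives at a suitable orientation, because hematite would still diffract but lacks that spacing. Afterwards, store the grid in a clean, gel-free grid box in a desiccator.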